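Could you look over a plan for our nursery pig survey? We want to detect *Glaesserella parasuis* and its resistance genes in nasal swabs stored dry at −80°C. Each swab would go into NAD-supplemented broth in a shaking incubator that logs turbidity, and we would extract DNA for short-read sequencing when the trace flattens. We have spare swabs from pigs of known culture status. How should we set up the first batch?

Your turbidity trace follows the whole community, and *G. parasuis* may be a small part of it. A flat trace cannot tell you whether that species has peaked.

There is a precedent in cattle. When dry-frozen deep nasopharyngeal swabs from feedlot calves are incubated in aerated BHI with glucose, total 16S levels off at 10 h. *Histophilus somni* DNA, in at least a portion of culture-positive swabs, climbs until about 14 h, when typical coverage is threefold higher or better. Whether your organism does likewise is an open question, so measure its timing.

1. Choose four culture-positive spares and one negative, stored just like the survey swabs.
2. Start them in your intended broth and shaker, with enough volume for repeated sampling. Keep the NAD, which *G. parasuis* requires in pure culture.
3. Pellet 1 mL at 0, 8, 10, 12, 14 and 16 h. Those times are borrowed from calves, so add a later sample, say at 24 h.
4. Extract the pellets identically and run species-specific qPCR, along with assays for any other targets. Convert to copies per mL of broth. Results at a fixed DNA input describe only the organism's share of the DNA.
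5. Draw each positive's curve beside its turbidity trace. Leave the negative out of any average, where it could obscure a rise.
6. If the target never exceeds its 0 h value, don't accept negatives from this setup. Fresh swabs, or a richer broth in 5% CO₂, would be the first things to try.
7. If it does rise, keep the broth and find the time when your targets are jointly highest.

Enrichment changes community proportions, so the reads won't give abundance in the nose. A resistance gene in a mixed broth also needs linking evidence before you assign it to *G. parasuis*.

Make these five swabs your first batch, and let their qPCR curves set the survey's extraction time.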